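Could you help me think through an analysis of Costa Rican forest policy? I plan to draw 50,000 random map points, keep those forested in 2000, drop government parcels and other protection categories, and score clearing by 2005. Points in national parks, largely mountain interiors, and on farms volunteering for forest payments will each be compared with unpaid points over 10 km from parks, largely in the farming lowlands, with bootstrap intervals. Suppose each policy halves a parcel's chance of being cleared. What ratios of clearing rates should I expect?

Expect a ratio well below 0.5 for parks, and probably below 0.5 for payments too, so this design will overstate what the policies achieve.

Each observed ratio is the true effect, 0.5, multiplied by how the two groups' clearing rates would have compared without any policy. Steep, remote mountain forest faces much less pressure than lowland forest near farms and roads. As an illustration, if controls lose 4% and park land would have lost 1% unprotected, you will see 0.5% against 4%, a ratio of about 0.13. Farmers also tend to enrol land they had little intention of clearing, although the size of that bias is less predictable. Bootstrapping only describes sampling error around these biased ratios.

Match treated and control points on slope, elevation, rainfall, soil quality and distance to roads, towns and forest edges, and restrict your conclusions to places where comparable controls exist. For payments, eligible applicants who went unfunded would make better controls if you can identify them, because matching on terrain cannot capture an owner's intentions.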